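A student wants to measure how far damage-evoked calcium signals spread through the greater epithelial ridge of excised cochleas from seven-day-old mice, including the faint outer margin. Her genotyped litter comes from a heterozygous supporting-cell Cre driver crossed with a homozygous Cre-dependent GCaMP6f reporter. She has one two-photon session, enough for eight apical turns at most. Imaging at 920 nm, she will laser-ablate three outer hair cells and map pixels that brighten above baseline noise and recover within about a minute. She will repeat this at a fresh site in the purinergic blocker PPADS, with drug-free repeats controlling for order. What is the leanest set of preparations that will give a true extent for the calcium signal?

Counting pixels that brighten and recover works when indicator fluorescence dominates and the tissue stays optically still. Near the lesion, I expect GCaMP6f to swamp everything else. But she wants the faint margin, where even a small signal from another source could move the boundary.

The ablation flash is too brief to worry me, and fluorescent burn products should stay local and fail her recovery criterion. Bleaching goes in the wrong direction. Depletion after the first lesion is already covered by her drug-free repeats.

Optical stillness is harder to assume. At this age, ATP makes ridge cells lose chloride and water and shrink reversibly, changing scattering and moving fluorescent structures between pixels. Flavoproteins also emit green light under 920 nm excitation and vary with metabolism. Either could produce weak, reversible brightening. PPADS cannot settle this, because blocking purinergic signalling could remove these changes along with the calcium response. I need the same injury in tissue without the indicator, and about half her litter should be Cre-negative. Those turns will reveal intrinsic signals, though not movement of resting GCaMP fluorescence, so the finest edge will remain approximate.

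The ridge also generates spontaneous calcium waves at seven days, which could merge with an evoked wave and enlarge it. Recording before each lesion addresses that without more tissue. Two negative animals give a minimal replicated background, and four positive animals give a modest estimate of spread while leaving time for the repeats.

She should image six apical turns from separate pups, four Cre-positive (two with PPADS repeats, two with drug-free repeats) and two Cre-negative, ablated and imaged identically. Count the margin only where brightening exceeds the Cre-negative response at that distance and follows ablation more consistently than spontaneous events in pre-lesion recordings. Intrinsic brightening is an unproven risk, but I am reasonably confident in an extent that passes both tests.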